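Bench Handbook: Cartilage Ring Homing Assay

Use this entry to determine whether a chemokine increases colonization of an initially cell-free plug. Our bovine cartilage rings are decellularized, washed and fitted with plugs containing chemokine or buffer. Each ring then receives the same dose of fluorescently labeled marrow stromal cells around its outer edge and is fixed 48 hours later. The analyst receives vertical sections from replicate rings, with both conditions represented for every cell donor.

Implant counts depend on how many cells become available as well as how many are attracted. Living cartilage cultured for weeks may release chondrocytes as its surface erodes. Experience differs between labs, so check counts against erosion whenever you run that design. These rings are decellularized and have no residents to release, which makes a direct comparison appropriate.

1. Mask the slide labels, so that expectations cannot affect counting.

2. Count labeled cells on the plug in three evenly spaced sections per ring, because colonization can be patchy.

3. Divide by the length of plug edge examined, so that larger profiles gain no advantage. List interior cells separately, since entry also depends on pore size.

4. Average by ring and then by donor and condition, because sections are not independent replicates.

5. Report the mean chemokine-minus-buffer difference across donors with its confidence interval, since pairing accounts for donor variation.

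6. Read a clear increase as improved colonization by the added cells. No erosion adjustment is needed, because every ring had the same supply.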